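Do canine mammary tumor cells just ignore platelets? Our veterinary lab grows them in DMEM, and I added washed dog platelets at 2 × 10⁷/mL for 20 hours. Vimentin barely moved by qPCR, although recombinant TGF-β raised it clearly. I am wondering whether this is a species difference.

Medium calcium can blunt this readout, probably because washed platelets activate before reaching the cells. Before blaming the species, add EGTA immediately ahead of the platelets, testing 0, 1, 1.5, 2, 2.5 and 3.5 mM. About 2 mM matches DMEM's calcium, while exceeding 3 mM can nearly eliminate induction. Run buffer and TGF-β controls at every dose, and keep the concentration giving the strongest platelet response without altering those controls or attachment. The supporting evidence is thin, so let your own titration decide.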